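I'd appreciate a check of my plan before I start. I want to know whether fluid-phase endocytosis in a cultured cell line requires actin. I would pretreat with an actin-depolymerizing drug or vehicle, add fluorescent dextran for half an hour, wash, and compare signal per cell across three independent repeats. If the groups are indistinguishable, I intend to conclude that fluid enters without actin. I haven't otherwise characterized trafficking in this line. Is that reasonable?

The dextran left in a cell is the amount that entered minus the amount that escaped. A drug that slows both can leave the total unchanged, however many repeats you run. Latrunculin A can mask its own entry defect this way in rapidly recycling Drosophila S2R+ cells. Whether your line and drug behave similarly needs checking, so your plan cannot yet support that conclusion.

Add dishes pulsed for about 1 minute. Give drug and vehicle groups identical pretreatment, use a pH-insensitive dextran, and subtract the signal of cells exposed to it on ice. Work out the treated-to-control ratio for the brief pulse and for your half-hour pulse.

Matching ratios mean you can keep your original assay for this drug. A deficit seen only at half an hour calls for a look at retention or delayed drug action. If the deficit is clear at 1 minute and then fades, conclude that the drug reduces entry, and test for slower exit by following preloaded cells through increasing chase times in drug or vehicle.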